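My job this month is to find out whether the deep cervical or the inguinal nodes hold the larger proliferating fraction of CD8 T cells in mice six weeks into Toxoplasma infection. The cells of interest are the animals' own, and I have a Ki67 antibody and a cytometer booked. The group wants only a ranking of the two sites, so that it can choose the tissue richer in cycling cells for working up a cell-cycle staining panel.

The usual approach is to compare the two nodes within each mouse, and its flaw appears when the inguinal node is treated as an antigen-free control. In at least one chronic Toxoplasma model, expanded donor CD8 cells show about equal full dye dilution at both sites seven days after transfer. Their Nur77-GFP also looks similar with or without antigen. To establish recognition there, I would need dye dilution compared with the same node type in mice infected with the parental strain.

My question, however, is only which site has the higher proportion of cycling host cells. I am making no claim about what drives them, and neither node has to be negative. The direct comparison answers exactly what was asked.

1. I will collect both node types from every mouse at the same session and keep them separate.
2. I will prepare the suspensions identically and stain for viability, CD3 and CD8.
3. I will fix and permeabilise with a buffer suited to nuclear proteins, then stain for Ki67.
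4. I will set the Ki67 gate with a fluorescence-minus-one control and apply it to both sites.
5. I will calculate Ki67-positive cells as a percentage of live, single CD8 T cells in each sample.
6. I will take the cervical-minus-inguinal difference for each animal and report its mean and confidence interval, treating the mouse as the unit.

Host T cells need not follow the donor pattern. In a chronic infection of this kind, their proliferating fraction can be higher in deep cervical nodes, with plenty cycling in inguinal nodes as well. A substantial inguinal value would therefore be no reason to distrust my stain.

I will go ahead with the paired Ki67 comparison, without extra infection groups, and recommend whichever site comes out higher.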